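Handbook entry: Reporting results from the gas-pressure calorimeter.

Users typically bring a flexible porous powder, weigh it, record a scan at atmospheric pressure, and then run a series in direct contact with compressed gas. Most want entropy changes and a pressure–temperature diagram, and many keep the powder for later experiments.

1. Label recovered powder as a new material. Pore-entering gas can change it lastingly within hours, far below published amorphization thresholds.
2. Rescan broadly at atmospheric pressure, because the transition may have moved tens of kelvin. Pair your pressure data with this scan.
3. Quantify phases by diffraction above and below the transition, since much may now be inactive, including a dense polymorph.
4. Report ΔS(total) and ΔS(total)/[1 − w(dense) − w(untransformed)], because inactive mass dilutes the signal.
5. Expose fresh portions for increasing times until results plateau, since evidence covers only one framework and gas.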